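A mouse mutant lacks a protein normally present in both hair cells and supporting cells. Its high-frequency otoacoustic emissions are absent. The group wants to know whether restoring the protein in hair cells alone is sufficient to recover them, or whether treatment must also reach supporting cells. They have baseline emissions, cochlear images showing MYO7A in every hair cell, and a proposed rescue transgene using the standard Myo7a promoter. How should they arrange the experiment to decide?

The decision depends on whether the transgene reaches the cells being tested.

1. High-frequency emissions depend on basal outer hair cells. A failed rescue is uninformative unless those cells express the protein.

2. The antibody recognizes several MYO7A isoforms. In any cell, its signal is approximately S = k(C + A), where C is canonical protein, A is other isoforms and k is a staining factor.

3. The standard promoter comes from around the canonical first exon. As a rough model, its output is T = mC, with m a scale factor. A contributes nothing.

4. Define the canonical share as f = C/(C + A). Substitution gives T = (m/k)fS. Bright staining therefore predicts useful expression only where f is substantial.

5. That share is most of the total in inner hair cells, about half in apical outer hair cells, about a third in middle ones and near zero in basal ones. The model gives only the trend: expect the transgene to be strong, weak, sporadic and essentially off, respectively. Basal MYO7A probably comes from a downstream start, but this is inferred and supplies no validated promoter.

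6. With f near zero, raising m achieves little. Extra founders, introns or insulators are unlikely to help, and the gradient persists with age. The rescue could fail for lack of expression and wrongly implicate supporting cells.

7. Therefore, replace the promoter. One option is CAG, a loxP-flanked stop, the rescue coding sequence and polyA, activated by an early driver such as Gfi1-Cre.

8. Verify the replacement at the experimental age. With constant imaging settings, record positive fractions and transgene intensity divided by MYO6 for each hair cell type in each turn. Confirm that supporting cells remain negative.

9. Then measure emissions, including Cre-only controls. Recovery supports hair cell sufficiency. Failure becomes worth interpreting only after timely basal expression is established.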